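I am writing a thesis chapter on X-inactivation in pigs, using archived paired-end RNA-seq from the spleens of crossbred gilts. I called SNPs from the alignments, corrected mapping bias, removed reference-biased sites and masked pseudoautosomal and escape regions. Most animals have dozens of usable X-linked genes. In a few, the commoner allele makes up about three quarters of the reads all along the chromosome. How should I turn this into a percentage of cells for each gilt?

Hold off on percentages until you have seen those gilts' autosomes. An equal mixture of RNA from a heterozygous pig and a homozygous pig also gives three quarters at a site, with no skew at all. Your filters would let that through, and agreement along the X cannot exclude it.

1. Look up the two autosomes closest to the X in length in your assembly.
2. For every gilt, repeat your SNP calling and filtering on them unchanged. On all three chromosomes, use the deepest SNP per gene, ten reads per allele and at least ten SNPs.
3. Convert reference fractions to x = max(r, 1 − r). For each chromosome, maximize the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), keeping μ within 0.5–1.
4. Confirm that autosomes usually land at 0.50–0.60, then drop any gilt with either one at 0.60 or higher. Failure does not tell you the cause.

If a gilt passes and her X gives 0.75, you can write that roughly 75% of the sampled spleen cells use the same X.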